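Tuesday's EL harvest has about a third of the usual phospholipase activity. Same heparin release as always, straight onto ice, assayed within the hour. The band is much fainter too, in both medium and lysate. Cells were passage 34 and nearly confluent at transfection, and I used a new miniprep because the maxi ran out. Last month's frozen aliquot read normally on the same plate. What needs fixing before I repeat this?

Fix the transfection. A faint band in both lysate and medium means the cells made less EL, and the normal frozen aliquot clears the assay.

- The miniprep is my first suspect, because endotoxin lowers transfection efficiency and residual RNA inflates the concentration reading. Make an endotoxin-free midi or maxi from the verified stock. Check it by digest, and sequence it if you picked a new colony.
- The cells were probably too dense, particularly for PEI or calcium phosphate. Seed the day before to reach 60 to 80% confluence at transfection.
- Passage 34 is the least likely cause, but thaw an earlier vial now and give it two or three passages to recover.

If you just need enzyme, change all three. To find the culprit, transfect the miniprep and new prep side by side in a six-well plate at both densities, including about 5% GFP plasmid. Check fluorescence at 24 hours and blot at 48. Poor GFP only with the miniprep suggests dirty DNA, while good GFP with little EL suggests the wrong concentration or construct. If only the dense wells suffer, it was confluence. If everything is dim, switch to the younger cells and fresh transfection reagent.

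Save last month's remaining aliquots as your reference for new harvests.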